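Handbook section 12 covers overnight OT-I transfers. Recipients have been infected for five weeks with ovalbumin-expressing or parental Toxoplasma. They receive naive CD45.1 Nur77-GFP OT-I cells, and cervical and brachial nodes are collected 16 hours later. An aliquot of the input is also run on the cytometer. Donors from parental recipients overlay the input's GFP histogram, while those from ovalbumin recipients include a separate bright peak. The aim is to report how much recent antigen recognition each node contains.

Score these samples by GFP in the usual way. The reporter can mislead when expanded cells spend a week in chronically infected hosts. It may then look alike with and without antigen despite a severalfold difference in division, and dye dilution against the parental infection must decide. Here, parental recipients remain at baseline and a bright peak appears only with antigen. The reporter is plainly distinguishing the infections in this overnight assay.

1. Keep each node type separate and keep suspensions cold. Pooling would erase the anatomical comparison, and warm handling can allow signalling to continue after harvest.
2. Acquire all samples with the same cytometer settings, so that brightness can be compared between mice.
3. Gate live, single, CD8-positive, CD45.1-positive cells. The congenic marker finds donors whether or not they have responded.
4. Place the GFP-high boundary above the donor peak from parental recipients. Naive T cells express some reporter through contact with self ligands, so reporter-negative host cells would put the boundary too low.
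5. Calculate 100 × GFP-high donors / all donors for every sample. Record the event count too, because percentages from few cells are unstable.
6. Compare the two infections within each node type, using mice as replicates and experiment as a block. This keeps day-to-day variation out of the antigen effect.
7. Give brachial nodes their own result. Distance from the brain does not guarantee that a node lacks antigen, even when parasite DNA is low.
8. Report a reproducible increase over parental recipients as recent antigen-dependent TCR signalling. That is the event the reporter measures, and it answers the question asked.

No proliferation endpoint is needed. Naive cells generally take more than a day to complete their first division, so a dye would still be undiluted at 16 hours even in cells that had recognised antigen.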